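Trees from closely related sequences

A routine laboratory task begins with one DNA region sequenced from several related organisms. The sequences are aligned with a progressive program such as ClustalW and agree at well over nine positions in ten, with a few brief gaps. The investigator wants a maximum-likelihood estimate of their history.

Even highly similar sequences can be aligned with unrelated residues sharing a column. A likelihood that models indels per column mistakes these mergers for ancestry, and near 94% identity it can lose its entire topological benefit. For branching order from such alignments, code gaps as missing, which is often marginally better. When relative branch lengths matter and gaps are short, fit the indel model too, since that benefit can remain. Support for these defaults is limited. Test both treatments on simulated families that you have degapped and passed through your own aligner.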